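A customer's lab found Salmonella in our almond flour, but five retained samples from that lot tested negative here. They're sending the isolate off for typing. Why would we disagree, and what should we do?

Most likely both results are right, because Salmonella in dry foods is usually sparse and patchy. If 10% of test portions were contaminated, five would all test negative about 59% of the time. Other possibilities are a less sensitive method at your end, contamination after delivery, or carryover in their lab. Treat the positive as real for now.

1. Hold the lot and anything made since the last validated cleandown, and trace shipments. Assess recall and notification today, since US reporting can be due within 24 hours.
2. Ask whether they sampled a sealed bag, and get their method, portion size and control results.
3. Request whole genome sequencing of the isolate and comparison with their control strain and recent positives. A match to your plant or almonds points to you. A control match suggests lab error, so ask whether the two were handled together. The match alone can't clear the lot, particularly with Typhimurium ATCC 14028, a common control whose near-identical descendants also occur in food.
4. Have an accredited lab test sixty 25 g portions from across the lot as four 375 g composites, using a method validated for that size. Small portions or poor recovery of stressed cells could explain your negatives.
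5. Review pasteurisation records and swab the mill and packing areas before cleaning, especially anywhere that has been wet.

Further negatives cannot cancel a confirmed positive. Unless lab error or later contamination is demonstrated, destroy the lot or reprocess it with a validated kill step.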